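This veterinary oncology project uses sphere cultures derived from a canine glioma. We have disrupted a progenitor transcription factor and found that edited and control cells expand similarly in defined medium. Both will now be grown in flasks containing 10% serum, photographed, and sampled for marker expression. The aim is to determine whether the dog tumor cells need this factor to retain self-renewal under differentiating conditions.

The main comparison will be the number of floating spheres that reappear after four to five weeks of continuous serum exposure, with floaters retained at feeding. Earlier flattening and death will not end the experiment, since both genotypes may pass through them before controls alone recover. Suspended and attached populations will be assayed separately, as attached controls can lose expression of the factor. Support comes mainly from H3K27M cultures, so a canine control pilot will establish timing. Several months without control spheres will make this measure uninformative.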